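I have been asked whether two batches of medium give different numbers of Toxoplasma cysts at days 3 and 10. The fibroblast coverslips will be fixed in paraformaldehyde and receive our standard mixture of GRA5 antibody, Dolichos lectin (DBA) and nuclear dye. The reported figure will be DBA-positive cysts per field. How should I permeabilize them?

I will be opening membranes in samples of different ages, which can wash out loosely attached components unevenly. Continuous saponin does this to GRA5 in mature cysts, making it seem to move inward. For that to mislead me, though, my answer would have to depend on the extracted component.

My count comes entirely from DBA. A cyst that loses its GRA5 rim still has a stained wall and still counts as one. The usual method is therefore right, and it reveals walls at both my ages. I will fix for 10 minutes, quench, block for 30 minutes with 0.01% saponin, and keep that concentration throughout staining before counting the lectin channel.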